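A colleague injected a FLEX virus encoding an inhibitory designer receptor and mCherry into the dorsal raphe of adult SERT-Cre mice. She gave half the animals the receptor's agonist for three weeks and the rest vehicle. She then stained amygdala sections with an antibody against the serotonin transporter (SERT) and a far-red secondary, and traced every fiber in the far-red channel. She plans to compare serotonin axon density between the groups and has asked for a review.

Keep all the traced fibers, and divide their length by the tissue volume sampled to obtain one density per mouse. Her approach is sound.

Fiber identity becomes a concern when a viral reporter decides what gets counted. Cre-dependent vectors can express in neurons lacking Cre, so a map drawn from mCherry could include non-serotonergic axons. Each field would then need confirmation by SERT and serotonin staining along the labeled fibers.

Here, however, she traced the SERT stain itself, which is an accepted marker of serotonin axons in the adult forebrain. A neighboring neuron that makes mCherry by accident does not thereby make SERT, and its axon never enters her measurement. There is no reason to require overlap between the channels. Doing so would discard genuine serotonin axons from uninfected cells.

She should finish as planned, using matched amygdala levels, identical imaging settings and coded files, with the mouse as the unit of comparison. The result can be reported as the density of SERT-positive axons.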